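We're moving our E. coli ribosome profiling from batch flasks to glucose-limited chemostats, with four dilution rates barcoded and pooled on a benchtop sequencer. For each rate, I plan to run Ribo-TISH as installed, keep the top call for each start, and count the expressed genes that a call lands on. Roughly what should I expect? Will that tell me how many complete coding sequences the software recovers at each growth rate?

These calls arise when software picks a start and a stop from mapped ribosome footprints, and the start it picks can lie deep inside a gene. In E. coli, Ribo-TISH run your way often reports short nested fragments. Your count would credit each affected gene in full, so expect it to overstate recovery, perhaps around tenfold. Chemostats and pooled sequencing do nothing to make that count sensitive to length.

For each dilution rate, put the coding coordinates of translated genes in genes.bed and run:

`bedtools intersect -u -s -f 0.7 -r -a genes.bed -b calls.bed | wc -l`

A gene now counts only if it and a single call on its strand each cover at least 70% of the other. Matching stops is no substitute, since every in-frame nested ORF ends at its gene's stop.

Repeat with `-f 0.01` and `-f 0.9`. If the count drops sharply from 1% to 70%, view some of the lost genes and look for short internal calls. Use the 70% figures to compare growth rates.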